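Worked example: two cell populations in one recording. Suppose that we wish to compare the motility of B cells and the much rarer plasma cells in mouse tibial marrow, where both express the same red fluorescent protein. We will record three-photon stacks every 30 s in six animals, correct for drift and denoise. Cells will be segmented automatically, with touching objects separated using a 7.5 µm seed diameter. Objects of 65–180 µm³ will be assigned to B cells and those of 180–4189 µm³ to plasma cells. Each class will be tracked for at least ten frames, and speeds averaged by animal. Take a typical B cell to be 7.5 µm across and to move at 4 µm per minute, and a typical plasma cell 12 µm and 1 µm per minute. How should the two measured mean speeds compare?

Let's put the diameters and volumes in the same units. A sphere has volume πd³/6, so our typical 7.5 µm B cell occupies about 221 µm³, and our 12 µm plasma cell about 905 µm³. The 180 µm³ boundary corresponds to a diameter of only 7.0 µm. Our typical B cell therefore lands in the plasma cell class.

Could segmentation rescue us? It would have to shrink B cell volumes consistently by well over 20%. A tight threshold might, but axial blur tends to enlarge objects, and we have no calibration to rely on. Merged neighbours would add further false plasma cells, although the seeds should limit that smaller problem. Requiring ten frames won't help, because a misclassified B cell tracks perfectly well.

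Now we add abundance. Suppose, for illustration, that we have 100 B cells for every five plasma cells, and 70 of them exceed the boundary. The supposed plasma cell mean becomes (70 × 4 + 5 × 1)/75, or 3.8 µm per minute. The B cell class holds the smaller B cells and still averages about 4. Averaging by animal preserves this error in all six.

We should therefore measure similar speeds, both near 4 µm per minute, with the plasma cell class only slightly slower. The true fourfold difference will be largely hidden. To recover it, we need a boundary nearer 500 µm³, about 10 µm across, validated against an independent plasma cell marker such as a Blimp-1 reporter.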